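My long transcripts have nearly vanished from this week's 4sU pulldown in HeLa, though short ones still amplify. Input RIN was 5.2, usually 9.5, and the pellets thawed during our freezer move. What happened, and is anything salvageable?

The RNA most likely degraded when the pellets thawed and released RNases. The low input RIN puts the damage before the pulldown. Long transcripts suffer more breaks, which separate your amplicon from the 4sU-labeled stretch or, with oligo(dT) priming, from the poly(A) tail.

1. Confirm it by extracting a moved pellet alongside fresh cells with the same reagents. If only the moved pellet is degraded, the thaw is responsible. If both are, replace the reagents.

2. Rescue any remaining pellets by adding TRIzol while they are still frozen, and check each RIN, since some may have stayed colder. Those at about 8 or above are worth using.

3. For the degraded RNA, try random hexamers and 70 to 120 bp amplicons in both input and pulldown. This may support rough comparisons of the same gene between similarly degraded samples, but it cannot restore fragments lost during capture.

4. Repeat the labeling if you need half-lives, synthesis rates, comparisons between genes or comparisons with earlier runs. Neither a reference gene nor an intact spike-in will correct this length-dependent loss.

I would start fresh cells now. Lyse them directly in the dish with TRIzol and store the lysate at -80 °C, where it will tolerate a freezer mishap much better than a pellet.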